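Can a population lose a trait that each cell inherits? A yeast deletion strain from a much-propagated library may survive drug stress that kills a newly made equivalent. The gene is still missing, but compensating mutants have probably displaced the original sickly cells.

Likewise, after a gene editor is delivered with polyethylenimine, the share of cells bearing a harmless, permanent edit can shrink. Those cells probably took up the most toxic reagent and fell behind. In each case, unequal growth seems to change who is counted.

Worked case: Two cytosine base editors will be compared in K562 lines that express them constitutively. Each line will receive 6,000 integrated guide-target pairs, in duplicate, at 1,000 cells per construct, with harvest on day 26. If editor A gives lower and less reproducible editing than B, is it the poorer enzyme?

Weeks of division under a possible handicap precede this reading, and such intervals reward the least handicapped. Cells with little editor activity would correspond to the compensated yeast or the lightly dosed neighbours. A could even be the stronger enzyme, with its edited cells more heavily outgrown. Unlike a transfection reagent, the editor persists, so gentler delivery would not address it.

The result is thus inconclusive. From roughly three weeks, editing and reproducibility can both decline despite high coverage, possibly through toxicity. Centre the comparison on days 10, 14 and 17, adding days 3, 6, 21 and 27 to verify a plateau for each editor. Pool reads within replicates over the shared stable days, and rank the editors on those.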